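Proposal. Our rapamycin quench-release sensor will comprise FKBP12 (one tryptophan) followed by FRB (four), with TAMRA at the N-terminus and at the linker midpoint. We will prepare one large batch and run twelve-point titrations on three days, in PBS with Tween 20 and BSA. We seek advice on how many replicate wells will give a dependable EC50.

Review. Replication depends on the gap between the free and bound signals, and here that gap consists entirely of quenching that binding removes. A layout that offers few removable contacts, or adds quenching that stays put, leaves a small change to be measured against the noise.

This construct risks both. The terminal dye is next to the tryptophan-poor domain, and a mid-linker dye reduces the rapamycin response, possibly through mutual quenching that survives binding. At equal noise, halving the response takes about four times as many wells to recover the same precision. You would be spending plates on a weakness of the design.

Change the construct before making the batch. Keep just the N-terminal dye, preferably ATTO520, and put FRB directly after it, behind a spacer of about eight residues. Join FKBP12 through about fifteen unlabelled flexible residues. Then pilot 0.5 nM sensor with 1 µM rapamycin and with solvent alone. Expect only about 1.5-fold brightening even now, and calculate the replicate number from the change and scatter that you measure with this singly labelled, FRB-first sensor.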